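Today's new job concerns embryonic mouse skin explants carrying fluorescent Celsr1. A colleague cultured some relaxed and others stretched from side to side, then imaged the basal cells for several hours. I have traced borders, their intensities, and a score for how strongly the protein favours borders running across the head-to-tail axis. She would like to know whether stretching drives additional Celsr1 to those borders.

Stretch could simply swivel bright borders into line, lifting her score without delivering any protein. I'll therefore fit border intensity against angle in each cell as m + a·cos2θ + b·sin2θ, calculate A = √(a² + b²), and only afterwards average by explant. Recruitment will be judged on A and dA/dt. The bright borders' direction, ½·atan2(b, a), goes in a separate comparison, since tighter alignment with unchanged A suggests rotation. Evidence for force-driven recruitment is mixed, so I'll check whether borders here brighten faster while being stretched.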